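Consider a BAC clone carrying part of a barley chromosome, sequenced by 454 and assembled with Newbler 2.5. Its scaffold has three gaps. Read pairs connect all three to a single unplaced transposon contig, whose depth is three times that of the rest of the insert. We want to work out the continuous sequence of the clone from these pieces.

Ordinary merging demands end-to-end agreement, which wrongly assumes that each contig comes from one place. Here, reads from three loci collapse into one contig. At the element's boundary they diverge, and the contig may follow one locus outward. That tip then matches one flank and conflicts with two, although the shared repeat sequence still aligns.

It follows that we should accept correctly oriented, high-identity local overlaps, discard the conflicting tip, and retain each unique flank. Concatenation would duplicate shared bases, so added length equals repeat contig length minus both aligned overlaps minus trimmed tips.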